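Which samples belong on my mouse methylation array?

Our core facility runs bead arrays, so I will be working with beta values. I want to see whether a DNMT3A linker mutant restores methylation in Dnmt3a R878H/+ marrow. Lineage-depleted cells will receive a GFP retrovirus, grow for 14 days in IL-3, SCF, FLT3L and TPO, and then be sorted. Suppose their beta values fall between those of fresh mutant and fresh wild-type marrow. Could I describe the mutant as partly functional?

A beta value estimates the methylated fraction at a CpG in the cells you submit, whatever brought them to that state. In your culture conditions, R878H/+ marrow carrying an empty vector ends up more methylated at its hypomethylated regions than fresh mutant marrow. The remaining functional DNMT3A may remethylate them, or depletion and culture may favor cells that were already more methylated. Either way, the difference is in the DNA, and an array will report it just as sequencing does. Even an inactive linker mutant can give your intermediate values.

Transduce each preparation in parallel with empty vector, the linker mutant and wild-type DNMT3A1 as a positive control. Grow them identically and sort them all on day 14. Select probes in regions that are hypomethylated in fresh mutant versus fresh wild-type marrow, and average those same probes in every sample. Then calculate:

Rescue = mean beta with linker mutant − mean beta with empty vector.

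Book array positions for all five sample types, and call the mutant functional only if that difference is reproducibly positive.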